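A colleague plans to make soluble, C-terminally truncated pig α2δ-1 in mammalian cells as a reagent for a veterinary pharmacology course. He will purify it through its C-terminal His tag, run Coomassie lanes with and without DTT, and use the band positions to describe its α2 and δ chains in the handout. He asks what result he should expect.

He should expect that there may be no separate chains to describe. A soluble porcine construct of this kind is known to be uncleaved, although his own truncation and host need checking.

The proposed gel cannot make that check. Soluble truncated human α2δ-1 from HEK293-EBNA cells runs about 20 kDa lower after reduction, just as if δ had been released, while remaining mostly a single chain. What causes this is unknown. For his pig protein, the same shift is a risk to allow for, so even a drop of exactly the predicted size would not establish processing.

I recommend that he amend the plan as follows.

First, prepare samples with and without DTT and heat them identically. Separate them on a gel that keeps 10–25 kDa products, then blot for the C-terminal His tag. An antibody to δ would also serve, whereas an N-terminal probe would mark the large chain regardless. Signal remaining in the reduced main band indicates uncleaved protein, wherever that band runs. Signal transferring to a small band indicates cleavage. A weak small band beneath a strongly tagged main band would suggest only a minor cleaved population.

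Second, hold two aliquots in PBS overnight at 4 °C, one with 10 mM DTT and one without. Desalt them and measure both by linear-mode MALDI-TOF in sinapinic acid. He should compare them with each other, since glycans make the sequence mass a poor reference. Cleaved protein will lose the mass of his construct's δ portion, including its tag and any sugars. Uncleaved protein will weigh essentially the same.

Third, if the two tests disagree, he should start by repeating the reduction under denaturing conditions, because surviving disulphides could hide a cut.

The handout should describe the main species without quoting a cleaved percentage. He should draw two chains if reduction removes both the C-terminus and the matching mass, and one chain if both stay.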